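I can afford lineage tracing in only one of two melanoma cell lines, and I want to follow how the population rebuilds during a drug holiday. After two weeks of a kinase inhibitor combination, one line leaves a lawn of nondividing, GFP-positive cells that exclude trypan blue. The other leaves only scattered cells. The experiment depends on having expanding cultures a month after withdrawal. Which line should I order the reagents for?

Most people would choose the lawn and expect it to wake up. However, arrested cells can remain green and intact yet never divide, while a few scattered cells may repopulate a well. The sparse line could be your better choice.

Before ordering, put independent wells of both lines through your exact schedule, wash them, and inspect them weekly for a month. Count a well as recovered only if it expands and survives passage. Estimate each line's recovered fraction with a binomial interval, and choose on that basis, adding wells if the comparison is unclear.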